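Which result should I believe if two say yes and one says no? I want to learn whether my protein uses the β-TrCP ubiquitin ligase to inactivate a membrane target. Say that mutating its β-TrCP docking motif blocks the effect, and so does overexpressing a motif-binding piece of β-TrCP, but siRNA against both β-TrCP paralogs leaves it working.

None settles it. Both blockers hit one motif, showing only that the motif is needed. And siRNA can miss a requirement: HIV-1 Vpu still counters tetherin after β-TrCP siRNA in 293T cells, whereas double knockout in 293FT cells leaves roughly motif-mutant activity. Findings vary by lab, so check your line. Try deleting both paralogs and adding one back, comparing wild type with mutant, each normalized to matching empty vector. If wild type keeps its lead, that supports a ligase-independent role. If it falls to mutant level and add-back rescues it, conclude dependence.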